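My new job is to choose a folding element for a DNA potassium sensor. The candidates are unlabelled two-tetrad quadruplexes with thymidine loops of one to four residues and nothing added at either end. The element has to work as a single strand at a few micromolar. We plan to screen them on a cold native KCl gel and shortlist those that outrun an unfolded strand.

Two-tetrad monomers of this kind lose all their imino NMR signals as soon as they enter D2O, whereas multimers hold on to several overnight. That gives me a distinction the gel can't always supply, since some monomer-formers travel with multimers just behind unfolded DNA. Our shortlist could throw away usable elements, especially those with a central loop of two and outer loops of three, or three and four.

I can keep the fast runners. For each slow one, I'll take a spectrum in water, another straight after transfer into D2O, and a third the following day. If only a little signal remains, I'll suspect a mixture.

I mustn't reject a candidate just for associating at 400 µM, far above our working level. I'll make one sample with a tenth of the DNA and another with a tenth of the potassium, and treat the peaks that gain ground as monomer. Potassium usually moves the balance more, which matters for a sensor.

Finally, I'll melt each at working strength in our highest intended potassium, using 295 nm and 0.2°C per minute. Slow runners with monomer peaks and no hysteresis stay on the shortlist.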